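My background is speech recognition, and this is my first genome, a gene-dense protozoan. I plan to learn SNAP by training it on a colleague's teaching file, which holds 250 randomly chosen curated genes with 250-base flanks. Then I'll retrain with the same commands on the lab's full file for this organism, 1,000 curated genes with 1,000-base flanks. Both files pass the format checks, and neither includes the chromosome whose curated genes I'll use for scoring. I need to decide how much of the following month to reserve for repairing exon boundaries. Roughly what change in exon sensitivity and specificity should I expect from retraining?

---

Should four times as many genes help? Ordinarily I would expect a modest gain. Splice site and coding models get better counts, although 250 genes already give a usable start.

Could the comparison be unfair? The scoring chromosome is held out of both files, so leakage seems a small risk. Both sets are curated, and the teaching genes were chosen randomly. The format checks make broken gene structures unlikely.

Is gene count the only change? No, the flanks grow from 250 to 1,000 bases. What does SNAP do with them? It learns its intergenic model from sequence outside the annotated genes. In a gene-dense protozoan, 250 bases may be mostly true spacer. A thousand will often run into the next gene. If each record annotates only its central gene, that neighbouring coding sequence is taught as intergenic. Format checks would not notice.

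Why does that matter? Think of training a silence model on clips that contain speech. The background starts to resemble the signal. Real exons lose their scoring advantage, so the decoder may shorten them or skip whole genes. More examples will not cure this, because they carry the same wrong labels.

How sure am I? The mechanism is clear, but I have not seen the spacing or the annotations. Unless the neighbours are marked or masked, I expect retraining to lower exon sensitivity, possibly by many points. Specificity is harder to call. It could hold up as predictions become fewer, or fall as boundaries shift. I cannot give a trustworthy figure for either.

So I would budget for no improvement from the full file as it stands, and probably a loss. Trim its flanks to about 250 bases and retrain on all 1,000 genes. That version should match the teaching model or beat it by a few points. Reserve your repair time from its error count on the scoring chromosome.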